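Why do real effects go missing from totals? A slow carbon monoxide donor can work in mice without measurably raising tissue levels of the gas. The assay also counts the sizeable natural background, which probably conceals the brief addition.

A resistance gene can sharply reduce a plant's viral load and yellowing while its leaves still curl. One overall disease score, dominated by curling, then shows little benefit. Both measures bundle together parts that respond differently.

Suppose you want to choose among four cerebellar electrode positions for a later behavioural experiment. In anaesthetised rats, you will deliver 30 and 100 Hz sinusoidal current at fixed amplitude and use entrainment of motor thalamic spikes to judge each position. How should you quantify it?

The customary phase-locking value (PLV) bundles all spikes together, and bundling weakens whatever the parts don't share.

| Total | Signal | Obscured by |
|---|---|---|
| Tissue gas | Drug's addition | Background, probably |
| Disease score | Less yellowing | Curling |
| PLV | One spike peak | An opposite peak |

Thalamic cells often have two peaks 180° apart, particularly near the highly effective 100 Hz. PLV can then approach zero, and you might reject the best position.

Because these peaks cancel geometrically, there is a remedy that the other cases lack: doubling each phase makes them coincide. Plot histograms and compute ordinary and doubled PLV for every cell, position and frequency. Compare positions by the fraction of cells whose larger value exceeds 4.2/√N, using equal spike counts N.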